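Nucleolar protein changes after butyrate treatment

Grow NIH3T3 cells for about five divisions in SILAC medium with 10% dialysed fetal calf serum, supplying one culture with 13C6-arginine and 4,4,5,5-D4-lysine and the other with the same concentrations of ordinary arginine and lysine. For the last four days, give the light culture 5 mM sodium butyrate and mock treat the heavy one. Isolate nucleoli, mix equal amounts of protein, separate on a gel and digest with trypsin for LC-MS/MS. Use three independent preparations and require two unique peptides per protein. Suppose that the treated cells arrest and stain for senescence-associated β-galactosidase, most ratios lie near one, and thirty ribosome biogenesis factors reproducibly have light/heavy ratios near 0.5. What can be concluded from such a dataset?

Let's follow one of these factors from the medium to its ratio. Both cultures get dialysed serum and the same amino acid concentrations, so any effect of the serum is shared. Could the isotopes themselves change growth? Carbon-13 and four side-chain deuteriums barely alter protein synthesis, and we would need a selective twofold effect. The heavy cells also never see butyrate, so the label cannot alter that response.

Next we ask where the label goes. Five doublings leave at most roughly 3% old light protein in the control, and turnover reduces that further. This would move a true 0.50 to about 0.55 at worst. Some heavy arginine may become proline, draining the heavy peak of proline-containing peptides. Both effects raise light/heavy, so neither explains our decrease.

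Now the protein reaches the nucleolus, stays in the nucleoplasm or is degraded. We keep only the nucleolar pellet, so anything that relocates or washes out is left behind. Because we isolate the samples separately, differing purity could shift the ratios, but halving them by dilution would drag the other nucleolar proteins down too. With most ratios near one, that is unlikely. Mixing equal protein then erases any difference in total nucleolar material per cell. After mixing, gel and digestion losses affect both forms alike, and integrating whole peaks handles the slight deuterium retention shift.

We can conclude that these thirty factors are selectively depleted, to about half their control share of isolated nucleolar protein, in butyrate-treated cells with a senescence-like arrest. That fits reduced ribosome biogenesis. It does not tell us whether their whole-cell amounts fell, or whether the change causes arrest or follows it. Whole-cell blots, immunofluorescence and nascent rRNA labelling would establish where the proteins went and whether ribosome production slowed.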